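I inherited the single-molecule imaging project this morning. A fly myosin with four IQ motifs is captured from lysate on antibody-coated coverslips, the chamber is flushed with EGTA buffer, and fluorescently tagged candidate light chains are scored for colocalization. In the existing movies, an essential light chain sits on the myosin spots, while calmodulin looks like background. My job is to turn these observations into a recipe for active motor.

That flush makes this a washed pulldown on glass, so I am seeing whichever chain stays longest. Calmodulin could still supply most of the functioning neck in EGTA.

I need matched chambers captured and rinsed in 1 mM calcium or 1 mM EGTA. Even if both stay dark for calmodulin, I will test gliding in EGTA with 0–10 µM calmodulin, graded essential chain, and combinations. Flooding with essential chain might crowd calmodulin out and cost speed. If the titrations show that, my recipe gets essential chain from coexpression and saturating calmodulin from the buffer.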